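A pollen analyst would naturally assume that every particle taking up the viability stain is a viable grain. Some plant varieties, however, carry little stained blobs, probably expelled cytoplasm. Software adds these to the viable count but not to the total, so viability comes out reproducibly high.

Microbiologists meet something similar when photographing biofilms. After viruses burst cells in a culture, mutants that cannot make biofilm matrix may still gather into dark clumps. Counted as biofilm, these conceal the defect. In both cases, a category defined by appearance admits objects of another origin.

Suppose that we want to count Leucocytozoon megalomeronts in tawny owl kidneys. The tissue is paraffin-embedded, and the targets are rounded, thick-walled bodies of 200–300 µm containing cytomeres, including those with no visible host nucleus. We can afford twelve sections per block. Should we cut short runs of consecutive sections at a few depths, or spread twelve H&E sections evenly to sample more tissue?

Wider sampling would leave each body identified by one profile, and more profiles cannot correct a mistaken definition. The counterpart of the blob or clump is a blood vessel filled with ordinary meronts. Its wall passes for a capsule, and its contents supply the cytomeres. Any such cluster inflates the megalomeront count and hides an obstruction. Their frequency is unknown, as few have been described. A size limit helps with pollen and biofilms, but this mimic is as large as the target.

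Choose consecutive sections, so that you can test whether each capsule is a vessel wall. Cut them at 2 µm for H&E, parasite hybridization and smooth muscle actin. Seek a cellular lining, erythrocytes inside an unbroken wall, and vascular branches. Report an intravascular cluster when these agree with actin labeling. Reserve "megalomeront" for one enlarged host cell with its giant nucleus, the central body, and leave the rest unstaged.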